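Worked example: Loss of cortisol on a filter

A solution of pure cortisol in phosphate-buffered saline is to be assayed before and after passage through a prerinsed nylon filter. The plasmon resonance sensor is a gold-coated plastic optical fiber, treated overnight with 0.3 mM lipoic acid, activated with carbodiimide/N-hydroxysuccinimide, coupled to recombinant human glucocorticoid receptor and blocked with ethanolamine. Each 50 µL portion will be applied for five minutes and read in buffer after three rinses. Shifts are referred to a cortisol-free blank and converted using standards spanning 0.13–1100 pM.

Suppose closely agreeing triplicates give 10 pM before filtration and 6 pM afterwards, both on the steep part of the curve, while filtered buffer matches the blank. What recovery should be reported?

Your calculation depends on the sensor reading cortisol the same way before and after filtration. The glucocorticoid receptor can bind other steroids, notably progesterone, which could matter in serum or saliva. Here you have pure cortisol in buffer, so there is no competing steroid to contribute a signal or be removed by the filter.

The filter could instead release something that changes the refractive index or coats the gold. To explain your result, that would have to mimic a 4 pM drop on the steep part of the curve. You prerinse the filter and read in fresh buffer after three rinses, and your filtered buffer matches the blank, so an effect that large is unlikely.

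The sensor's response is also nonlinear, so a ratio of raw shifts would mislead. You have already converted the shifts to concentrations using standards, however, and both values lie well within the calibrated range, where the sensor discriminates best. With closely agreeing triplicates, you can take their ratio directly. The loss is also physically reasonable, since nylon can adsorb steroids and very little material is present at these concentrations.

Report a recovery of about 60%, calculated as 6 pM divided by 10 pM. The corresponding loss is 4 pM, or 40%, most likely through adsorption to the filter, and applies to the concentration, volume and filter you tested.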